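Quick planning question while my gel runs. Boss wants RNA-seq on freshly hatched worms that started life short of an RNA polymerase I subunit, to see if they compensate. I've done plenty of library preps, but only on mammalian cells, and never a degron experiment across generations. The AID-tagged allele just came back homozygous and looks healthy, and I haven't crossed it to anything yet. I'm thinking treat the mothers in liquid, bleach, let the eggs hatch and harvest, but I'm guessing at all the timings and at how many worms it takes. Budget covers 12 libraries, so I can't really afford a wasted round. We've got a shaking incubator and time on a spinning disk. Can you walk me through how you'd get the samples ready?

Start by crossing in TIR1, because the tag won't respond to auxin without it. I'd use the sun-1p driver, which acts in the germline and early embryo and spares the mothers' soma. Avoid gld-1p here, since it can leave hatchling levels unchanged even at high doses. TIR1(F74G) with 5-Ph-IAA has little basal degradation, so use that version if available. Allow two to three weeks to get both loci homozygous.

Pilot before making libraries, since Pol I loss can stop egg production and embryos may resynthesize the subunit. Try 0.05, 0.5 and 5 µM for 4, 12 and 24 hours in young adults (with conventional TIR1, start around 250 µM IAA for 24 hours from L4). Measure hatching and L1 protein at your harvest time, by spinning disk if the tag is fluorescent or otherwise by western, and pick the mildest effective treatment. The drop may be only 10 to 15%, which a western can miss. If levels rebound, try somatic TIR1(F74G) with eggshell-permeable 5-Ph-IAA-AM on isolated eggs.

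Per sample, grow about 30,000 synchronized worms at 20°C, roughly 3,000 per mL in S medium with E. coli, shaking at 180 rpm. Treat from about 60 hours (earlier for L4), checking the stage. Bleach for around five minutes, wash three times and hatch in M9 without food. Collect at a fixed time, around 14 hours, through a 20 µm mesh to reduce debris. Match hatch timing across groups, since starvation quickly changes expression. Freeze-thaw 20,000 to 50,000 L1s in TRIzol several times to crack the cuticle.

Sequence tagged and untagged TIR1 strains, with and without ligand, in three independent replicates. Use poly(A) selection, save total RNA for pre-rRNA qPCR, and bank a spare replicate.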